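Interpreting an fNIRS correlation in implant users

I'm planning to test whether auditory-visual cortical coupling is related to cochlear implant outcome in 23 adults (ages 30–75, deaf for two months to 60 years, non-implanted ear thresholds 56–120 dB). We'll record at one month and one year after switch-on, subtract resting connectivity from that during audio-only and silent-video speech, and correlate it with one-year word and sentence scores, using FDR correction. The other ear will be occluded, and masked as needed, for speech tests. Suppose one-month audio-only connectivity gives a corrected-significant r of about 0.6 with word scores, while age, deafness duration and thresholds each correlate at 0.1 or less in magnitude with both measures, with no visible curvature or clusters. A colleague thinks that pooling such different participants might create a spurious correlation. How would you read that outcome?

The telling detail is that age, deafness duration and thresholds are almost unrelated to both connectivity and word scores. Pooling different people creates a spurious correlation when some characteristic moves both measures together, or when separate subgroups sit at opposite ends of the scatterplot. A wide range of participants does not do that by itself.

Here, a variable correlating at 0.1 with each measure accounts for only about 0.1 × 0.1 = 0.01 of their correlation. Adjusting for any one of them would leave r at roughly 0.60 to 0.62, and adjusting for all three is very unlikely to change the picture. The absence of curvature or clusters also argues against an effect that those linear correlations would miss. Occluding and masking the other ear keeps residual hearing from directly inflating the speech scores. Your colleague's concern is reasonable in general, but these differences would not explain your result.

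I would read it as evidence that, in this group, people with a larger task-minus-rest change in auditory-visual coupling during audio-only speech at one month tend to have better word recognition at one year. The association accounts for about 36% of the score variance in the sample. With 23 participants its size is imprecise, with a rough 95% confidence interval of 0.25 to 0.8, so report the interval and scatterplot and describe it as a prospective association that survives FDR correction.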